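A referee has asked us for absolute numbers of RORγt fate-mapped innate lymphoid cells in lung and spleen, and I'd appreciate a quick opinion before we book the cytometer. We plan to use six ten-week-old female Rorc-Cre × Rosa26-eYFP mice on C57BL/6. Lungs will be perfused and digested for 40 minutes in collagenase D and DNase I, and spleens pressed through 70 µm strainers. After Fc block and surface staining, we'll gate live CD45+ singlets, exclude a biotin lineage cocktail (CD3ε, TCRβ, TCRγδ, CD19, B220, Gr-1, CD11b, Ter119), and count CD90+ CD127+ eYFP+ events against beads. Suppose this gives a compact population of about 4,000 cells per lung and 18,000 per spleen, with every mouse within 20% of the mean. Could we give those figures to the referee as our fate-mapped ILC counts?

Losses during digestion and straining make these counts of recovered cells, since beads correct only for what happens after they are added. That is normal for such data. Unfixed cells should retain eYFP, collagenase D is relatively gentle on surface markers, and residual lung blood should contribute few ILCs.

The larger issue is which other cells can reach the final gate. B cells and myeloid cells that escape the lineage stain should mostly fail the CD90 and CD127 requirements. T cells would not. Essentially all αβ T cells express RORγt as double-positive thymocytes and remain eYFP+ for life, and most resting ones are also CD90+ CD127+. Their exclusion therefore rests entirely on the lineage channel.

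Including both CD3ε and TCRβ helps, but these belong to the same receptor complex, fall together when it is internalised, and here share one streptavidin detection step. Assuming a typical 25 million T cells per spleen, escape of just 0.07% would give 17,500 events, nearly the whole proposed count. This does not show that contamination occurs, but the supposed results cannot exclude it. Escaped T cells could form a compact population, and identical staining of matched mice could reproduce it within 20%.

The figures should therefore not be reported as ILC counts on this panel alone. Confidence in that judgement is high, although the actual contamination could prove small. Book the cytometer, but add intracellular TCRβ in its own channel to reveal T cells with little surface receptor, and report the counts after excluding them in both organs. Because permeabilisation can wash out eYFP, fix with formaldehyde first and confirm on a spare aliquot that the reporter signal survives.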